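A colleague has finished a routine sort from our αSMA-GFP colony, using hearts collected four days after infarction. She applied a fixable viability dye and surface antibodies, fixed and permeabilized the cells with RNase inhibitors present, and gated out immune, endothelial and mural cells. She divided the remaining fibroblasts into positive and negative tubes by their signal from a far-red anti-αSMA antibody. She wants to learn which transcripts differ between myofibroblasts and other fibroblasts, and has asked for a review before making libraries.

The design suits her question, and she should proceed with the ordinary comparison of positive and negative fractions.

Sorts from these mice go wrong at this stage when GFP decides which tube a cell enters. While αSMA is switching on, the reporter appears to trail the protein, so most cells that contain αSMA can still lack green signal. They then fill the supposed negative fraction and shrink the expression differences.

Her tubes, however, were assigned by the far-red antibody, which detects the protein itself. A myofibroblast that has no GFP still stains and goes into the positive tube. Reporter timing therefore has no route by which to misplace it, and she has no reason to repeat the experiment on a later day.

The remaining work is the usual sequence for a fixed-cell sort.

1. She should review the saved gates against her fluorescence-minus-one control and identically processed uninjured fibroblasts, and confirm that dead cells and doublets were excluded.
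2. She should rerun a small aliquot from each tube to confirm that the antibody-positive and antibody-negative cells separated cleanly.
3. She should extract RNA with a protocol made for her fixative and check its yield and quality, since fixation and permeabilization can reduce both.
4. She should measure Acta2 RNA in the two fractions, expecting enrichment in the positive one.
5. She should prepare fixation-compatible libraries, keeping both fractions from each heart in the same batch.
6. She should test differential expression with the fractions paired by heart, treating each mouse as one biological replicate.

Provided those routine checks pass, she can report the result as a comparison of αSMA-protein-positive and αSMA-protein-negative fibroblasts at day 4. Her methods section should name the antibody as the basis of the sort, so that readers who see the mouse strain understand how the groups were defined.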